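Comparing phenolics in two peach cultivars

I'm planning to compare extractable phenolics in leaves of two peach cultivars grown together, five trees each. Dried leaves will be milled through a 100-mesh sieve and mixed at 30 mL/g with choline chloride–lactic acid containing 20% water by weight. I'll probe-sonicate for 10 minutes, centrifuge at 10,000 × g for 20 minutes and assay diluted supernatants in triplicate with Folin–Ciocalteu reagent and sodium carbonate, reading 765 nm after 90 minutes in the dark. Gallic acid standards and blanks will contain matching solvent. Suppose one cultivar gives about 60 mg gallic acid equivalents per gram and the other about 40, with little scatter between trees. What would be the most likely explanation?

Picture a phenolic molecule in one of your leaves. Its most vulnerable period is drying, when damaged cells let it meet polyphenol oxidase. Slow, uneven drying could cause appreciable losses, but with both cultivars dried promptly and alike, there is no particular reason to expect one to lose a third more than the other.

After milling, the molecule sits in a fragment no more than about 150 µm across, with at most about 75 µm to travel. Could ten minutes be too short? The solvent is viscous, but the water thins it, and the probe warms it, stirs it and breaks up the particles. Taking a rough diffusion coefficient of 10⁻¹¹ m²/s, most escape takes a few minutes even from the largest fragments. Some material may remain behind, but to create your gap, one cultivar would have to release only two-thirds as large a share as the other. That is unlikely for similarly milled leaves of one species. Once dissolved, the molecule is in acid, which limits oxidation during sonication and centrifugation.

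It then meets the Folin reagent and carbonate, where it is oxidised to produce the blue colour. Dilution reduces the acid load, and your matched standards and blanks account for the solvent's contribution. Other reducing substances also respond, but ascorbate would have to differ by very roughly 20 mg/g or more to explain the result, which is implausible in dried leaves. Sugars respond too weakly to fill that gap.

The most likely explanation is a real cultivar difference, with one containing about 50% more extractable phenolics, expressed as gallic acid equivalents, under your growing conditions. Because individual phenolics give different colour yields, composition may contribute to the exact figure, but your method supports the comparison as planned.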